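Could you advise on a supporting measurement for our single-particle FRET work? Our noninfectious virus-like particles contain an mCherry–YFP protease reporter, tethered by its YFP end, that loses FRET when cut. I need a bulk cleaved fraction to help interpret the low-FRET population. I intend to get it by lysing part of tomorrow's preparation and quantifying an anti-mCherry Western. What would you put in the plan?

Probe a duplicate lane with anti-GFP, which sees the YFP half. For these reporters in particle lysates, anti-mCherry yields a several-fold smaller cleaved fraction, so it could make real cleavage seem too rare to explain your low-FRET population. Calculate product/(product + uncleaved) for both lanes at unsaturated exposures. Also image mCherry release from permeabilized particles, which avoids transfer and better matches the higher estimate, although neither is an absolute standard. Keep the mCherry ratio for broad trends, and interpret your FRET data against the anti-GFP and release results together.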